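Does an unlabelled neuron prove anything? The mouse line TgHoxa3-Cre supposedly marks hindbrain segments five and six, but skips the back of six. Neurons born there stay blank and get assigned another birthplace. Whenever a label covers only part of its target, the remainder passes for something else.

Exercise.

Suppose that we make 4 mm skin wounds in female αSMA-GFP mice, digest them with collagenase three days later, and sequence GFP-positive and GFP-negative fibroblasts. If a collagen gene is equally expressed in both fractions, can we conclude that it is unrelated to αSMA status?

Solution. The comparison group is defined by a missing label, so it inherits every overlooked target cell. GFP corresponds to Cre, and dark myofibroblasts to the skipped neurons, though this gap may depend on time instead of place. Such cells would pull the fractions together and hide a real association.

In infarcted heart, this reporter misses about 80% of αSMA-positive cells on day 4, probably through lag, although most green cells are genuine. By day 10 agreement exceeds 90% both ways. Skin may differ, so withhold the conclusion and co-stain GFP and αSMA in day 3 wounds. If many stained cells are dark, sort fixed cells with αSMA antibody, piloting RNA quality first, or move to a later day that you have validated.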